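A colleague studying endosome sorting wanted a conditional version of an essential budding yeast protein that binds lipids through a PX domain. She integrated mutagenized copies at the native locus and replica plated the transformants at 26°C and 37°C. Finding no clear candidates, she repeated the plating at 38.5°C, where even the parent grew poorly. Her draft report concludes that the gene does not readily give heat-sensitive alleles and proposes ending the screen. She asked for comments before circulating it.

Growth of a mutant does not have to decline steadily as the temperature rises, because heat also provokes cellular responses that may offset the defect. Yeast that lack BOI2 and depend on certain full-length boi1 alleles stop growing at 35°C but do quite well at 37°C. The proposed explanation, still unproven, is that extra PI(4,5)P2 steadies a faulty PH domain. Her plates would have missed any comparable mutant, so the conclusion is premature.

The most valuable change is to look below 37°C, and she can start with her existing masters. A complete second attempt would run as follows.

1. She should move the library onto a centromeric plasmid. Integration suits some genes, but the boi1 alleles emerged only from plasmids, perhaps owing to slightly higher expression.
2. The host should lack the chromosomal gene and any redundant paralog. Its covering wild-type URA3 plasmid is removed on 5-FOA at 26°C.
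3. Replicas go to 26°C, 33°C, 35°C and 37°C for two days, on shelves whose temperatures she has measured. She should allow for upwards of ten thousand colonies and few hits.
4. Any colony that grows at 26°C and fails on even one warmer plate is a candidate, including one that reappears at 37°C.
5. Dilution series alongside the parent, over the full range, establish the restrictive temperature for each candidate.
6. Wild-type rescue, sequencing and reconstruction on the same type of plasmid tie the defect to the mutation. Every later tag or truncation calls for another temperature series.
7. Sorting assays and any suppressor selection should use the verified temperature, with empty-vector controls in the selection to catch drift.

Her protein may not behave like Boi1, since this recovery is known from a single gene in a single background. The added plates will test that cheaply. For now, the report should say only that no integrated alleles were found at the temperatures tried.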